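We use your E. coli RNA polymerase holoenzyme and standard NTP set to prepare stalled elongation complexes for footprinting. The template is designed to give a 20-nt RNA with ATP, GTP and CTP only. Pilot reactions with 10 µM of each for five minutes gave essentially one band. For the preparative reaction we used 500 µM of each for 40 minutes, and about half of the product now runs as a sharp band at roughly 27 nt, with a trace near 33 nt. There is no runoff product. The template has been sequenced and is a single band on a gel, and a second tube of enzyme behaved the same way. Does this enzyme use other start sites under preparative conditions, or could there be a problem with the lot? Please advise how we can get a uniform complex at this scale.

This is most likely readthrough of the stall caused by a trace of UTP in the other nucleotides. CTP is the usual source, since it deaminates to UTP. At 500 µM, even 0.01% contamination supplies 50 nM, and 40 minutes gives ample time to use it. Misincorporation at the stall can also contribute. Another start site or a faulty enzyme lot is unlikely, given the clean pilot.

Check whether the next U positions after 21 fall near 28 and 34. If so, your bands match polymerase stalling again at each one.

Return to 10 µM of each NTP for five minutes and scale up by volume. Form open complexes first for about 10 minutes at 37 °C, then add the nucleotides. If the complexes must be concentrated, try 20 to 50 µM, allowing for consumption by abortive initiation, and sample at 1, 2, 5 and 10 minutes. Remove the NTPs promptly with a gel filtration spin column so that extension cannot continue during footprinting.

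If readthrough persists, raise one NTP at a time to 500 µM to identify the source, and replace it with a fresh, highly purified stock. Alternatively, prime with 100 to 200 µM of a dinucleotide matching your start site, which lets you keep the NTPs near 5 µM.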